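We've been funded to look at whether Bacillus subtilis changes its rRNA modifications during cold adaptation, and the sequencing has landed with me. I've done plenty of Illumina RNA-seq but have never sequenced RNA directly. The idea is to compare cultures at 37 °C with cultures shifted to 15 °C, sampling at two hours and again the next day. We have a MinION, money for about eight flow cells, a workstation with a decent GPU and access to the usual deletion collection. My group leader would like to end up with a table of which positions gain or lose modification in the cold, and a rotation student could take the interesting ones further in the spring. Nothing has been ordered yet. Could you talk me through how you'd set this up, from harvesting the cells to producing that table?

I'd compare native rRNA between conditions, using three biological replicates and unmodified T7 transcripts of 16S and 23S as a baseline. Order the RNA004 kit and matching RNA flow cells.

Grow to an OD600 of about 0.3, sample, then shift in a 15 °C water bath. Include a 37 °C control matched to the next day's growth phase, which otherwise confounds temperature. Pellet quickly, freeze, bead-beat into TRIzol, treat with DNase and check integrity.

Add tails with E. coli poly(A) polymerase, skip rRNA depletion, and use about 1 µg per library. Adapters complementary to the rRNA 3' ends are better if you want to favour mature molecules.

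Aim for a few thousand full-length reads per rRNA. Spend one flow cell on a pilot, three on replicate sets barcoded with SeqTagger or WarpDemuX, and reserve the rest. Washing between samples also works, but risks carryover.

Basecall with Dorado's super-accuracy and modification models, keep the POD5 files, and align with minimap2 to one representative operon, masking positions that differ between copies. Compare modkit fractions and error rates across replicates, tabulating position, likely modification, effect size and adjusted p-value.

Include a methyltransferase deletion in the pilot to test sensitivity, as some methylations are nearly invisible. Cold cells accumulate immature ribosomes, so have the student confirm hits in purified 70S, using deletions and mass spectrometry.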